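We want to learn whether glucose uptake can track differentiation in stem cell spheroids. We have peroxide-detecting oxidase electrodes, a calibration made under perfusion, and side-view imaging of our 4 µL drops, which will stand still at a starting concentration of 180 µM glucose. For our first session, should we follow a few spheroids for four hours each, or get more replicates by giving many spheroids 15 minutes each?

The choice turns on the two steps in your measurement: one makes a product, and another removes it. When removal is slow, the early signal reflects product building up as much as substrate running down. Replication can't average that away, because every replicate errs in the same direction.

In your drops, hydrogen peroxide may keep the current elevated, so short runs would understate uptake and could conceal a change with differentiation.

Start with the long recordings, which can still be analysed if accumulated peroxide makes direct calibration fail. Equip each drop with an enzyme-free, hydrogel-coated electrode, leave some without spheroids, and calibrate before and after, since peroxide damages the enzyme. Some setups show little interference. If your enzyme-free signal is minor and the empty drops read properly once evaporation is counted, you can switch to short runs.

Otherwise, stay with hours and include peroxide in the model. Scale the background-subtracted current by the fraction of drop volume remaining, and fit a·exp(−kP·t) + c·exp(−kt), obtaining kP from a stopped peroxide-only solution. Then compare k, less the enzyme's rate constant, across stages of differentiation.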